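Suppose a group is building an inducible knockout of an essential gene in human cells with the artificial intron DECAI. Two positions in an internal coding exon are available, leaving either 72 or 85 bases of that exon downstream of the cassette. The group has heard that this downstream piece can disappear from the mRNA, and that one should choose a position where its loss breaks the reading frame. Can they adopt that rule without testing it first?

They can choose their site by that rule now, but must still test the finished allele. An artificial intron keeps its splice donor after Cre, and that donor can join the next native exon directly, removing the downstream piece together with the stop codons meant to disable the gene. At an affected SCON locus, a minority of transcripts take this route before Cre and essentially all do afterwards. DECAI can also skip after Cre. Laboratories report differing results, however, including apparently normal splicing before Cre and the intended retention afterwards.

Losing 72 bases keeps the frame and could leave a working protein. Losing 85 shifts it, which should disable the product, although the skipping itself can continue. The procedure has five steps.

1. On paper, join the upstream piece to the next exon and confirm that an early stop follows.
2. Prepare cDNA from parental, uninduced and Cre-treated cells, harvesting the last before they die.
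3. Amplify from the preceding exon to at least two downstream exons, and sequence all products, however faint. Skipping at the frameshifting site removes 85 bases. A longer band containing the remnant does not rule it out.
4. Run qPCR across the junction between the downstream piece and the next exon, and across a distant junction. For each, subtract the reference gene's Ct to get ΔCt, subtract the parental ΔCt to get ΔΔCt, and calculate percent of wild type as 100 × 2^(−ΔΔCt). The distant assay counts skipped transcripts too, so it can look normal while intact mRNA is reduced.
5. Confirm protein loss where possible. If uninduced cells already skip, include both parental and Cre-negative controls, or move the cassette.

The group should take the 85-base position, provided it yields an early stop, and complete these checks before calling the cells a knockout.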